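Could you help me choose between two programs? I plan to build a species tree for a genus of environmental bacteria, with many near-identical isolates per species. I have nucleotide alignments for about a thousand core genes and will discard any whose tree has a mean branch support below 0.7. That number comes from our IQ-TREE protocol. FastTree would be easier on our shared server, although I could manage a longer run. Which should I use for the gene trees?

What stands out is that your cutoff was set for IQ-TREE and your nucleotide alignments are full of close relatives. In such data, FastTree's SH-like supports can average much higher than IQ-TREE's SH-aLRT supports. The gap is known in core genes of Stenotrophomonas and its relatives, where a cutoff that keeps about half the loci can instead keep about nine in ten. Your genus runs the risk of the same thing, so I would choose IQ-TREE.

1. Run `iqtree -s gene.fasta -m MFP -fast -alrt 1000` on each alignment. This selects a model with ModelFinder, uses the fast search and computes SH-aLRT supports. Keep `-fast`, because with default searches, building both gene trees and the species tree in IQ-TREE can take about six times as long as in FastTree.

2. Average the internal branch supports in each tree and divide by 100. Keep genes scoring at least 0.7. That is a serviceable threshold, though it hasn't been shown to be the best.

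3. Work out what fraction passed, and report it with the program and cutoff. If almost everything passes, the filter has done little. Don't assume, however, that a smaller set gives a more accurate species tree.

4. If server time becomes a real obstacle, put 30–50 of your genes through both programs. FastTree already reports on a 0–1 scale, so rescale only IQ-TREE. Compare which genes pass and how they rank.

5. Let that comparison settle any switch. If the pass decisions agree, use FastTree at 0.7. If the scores shift but the order holds, try moving the FastTree cutoff to reproduce IQ-TREE's decisions, and test it on other genes, because recalibration isn't an established fix. If the order differs substantially, no cutoff will pick the same genes, and you should finish the job in IQ-TREE.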